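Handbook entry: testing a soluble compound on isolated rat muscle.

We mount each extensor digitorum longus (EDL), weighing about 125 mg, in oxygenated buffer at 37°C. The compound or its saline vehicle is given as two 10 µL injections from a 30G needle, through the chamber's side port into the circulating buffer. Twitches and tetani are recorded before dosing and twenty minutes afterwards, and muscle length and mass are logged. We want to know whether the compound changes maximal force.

The usual approach is to expect full strength from vehicle controls and attribute any extra loss to the compound. That expectation fails when a needle runs through a small isolated muscle just before testing. Two lengthwise 30G passes can cost roughly 30% of maximal force, even without fluid. Here the injections go through the side port into the buffer. No fibers are punctured, so the usual approach is right.

1. Set optimal length and equilibrate every muscle for the same time, because both length and time in the bath affect force.

2. Record a baseline twitch and maximal tetanus, using 100–200 Hz to find the plateau. Compare it with our normal range, because a twitch alone can miss damage.

3. Assign one EDL from each rat to compound and the other to vehicle at random. Pairing reduces the influence of differences between animals.

4. Add equal volumes to both chambers and repeat the recordings at twenty minutes, so that solvent exposure and rundown are matched. A needle-only group is unnecessary, since there is no tissue puncture for it to measure.

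5. Divide each muscle's final force by its baseline, and compare these fractions within pairs. The difference estimates the compound's effect.

6. Report specific force too, because fractions can conceal weak preparations. Divide force in newtons by area in cm², where area is mass in grams divided by the product of fiber length in centimeters and 1.06 g/cm³.

7. Hold vehicle muscles to our ordinary acceptance range, with no allowance for injection. If they lose a third of their force, check oxygenation, temperature, the ties and the solution, because a needle placed in the buffer cannot explain that loss.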